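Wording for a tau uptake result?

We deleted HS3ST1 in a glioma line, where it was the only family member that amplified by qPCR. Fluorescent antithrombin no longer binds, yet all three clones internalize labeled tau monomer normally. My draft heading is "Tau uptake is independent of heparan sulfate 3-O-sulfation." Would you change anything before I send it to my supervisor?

Best answer: Change it to "Tau uptake does not require HS3ST1-dependent, antithrombin-binding heparan sulfate." Your clones may still carry most of their 3-O-sulfate. Antithrombin sees only some motifs, and failing to amplify the other isoforms does not establish that their products are missing. Tau could be using whatever survived.

How much survives is poorly documented across cell lines, so compare your clones with the parent by LC-MS/MS of heparin lyase digests, including 3-O-sulfated tetrasaccharides and carbon-13 standards. Call a structure unnecessary only if it actually vanished, and describe the rest as untested.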